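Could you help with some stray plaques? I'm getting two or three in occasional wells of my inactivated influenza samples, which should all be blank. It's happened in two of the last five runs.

The likeliest cause is a little live virus getting across from your positive controls during plating, but incomplete inactivation looks just the same. Treat the plaques as survivors for now, hold the affected batches, and tell your biosafety officer if any material has already been used as inactivated.

Start with the plate maps from the two bad runs. Plaques next to high-titre wells, in mock wells, or at high dilutions when the lower ones are blank suggest cross-contamination. Put inactivated samples on their own plates, handle them first with filter tips, and use separate aliquots of medium, trypsin and overlay. Overlay addition is an easy step to overlook, because one pipette visits every well.

If the plaques fall in the least diluted wells and follow particular samples, suspect real survival. Clumps, droplets under the lid or an unusually high starting titre can let a few particles through. Clarify the sample first, mix thoroughly and move it to a clean tube for treatment. Depending on your method, check the temperature inside a dummy tube, use fresh chemical at the right pH, or check the UV dose and liquid depth.

They could also be holes in the monolayer from tip scratches, drying, hot agarose or too much trypsin. Those tend to have clean or torn edges, while real plaques have a rim of dying cells. Nucleoprotein immunostaining will settle it, and gentler handling or retitrating the trypsin should cure it.

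The quickest single experiment is to retest retained aliquots from good and bad runs, with plenty of replicates and interspersed mock wells, plating the positive control last. Alongside, passage a larger volume two or three times on MDCKs with TPCK trypsin and read by haemagglutination, including a low-dose spike control. This matters because a few wells can easily miss virus at this level, even in your three clean runs. If anything grows from the samples, increase the treatment and revalidate with a kill curve.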